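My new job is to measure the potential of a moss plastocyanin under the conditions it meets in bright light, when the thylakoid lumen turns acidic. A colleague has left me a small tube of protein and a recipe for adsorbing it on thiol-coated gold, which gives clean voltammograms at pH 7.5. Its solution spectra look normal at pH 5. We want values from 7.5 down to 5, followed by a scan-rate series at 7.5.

I will move the scan-rate series to the front, because an acid step may be permanent. Neither life in the lumen nor normal solution spectra guarantee survival on this monolayer. A protein can remain attached and still stop exchanging electrons, apparently because its structure changes there. The evidence for that is limited and some proteins are unaffected, so I need to test this pairing.

I will budget a fresh film for each half-unit step. Each gets scanned at 7.5, at its test pH, and at 7.5 again. Recovery is the last baseline-subtracted peak area divided by the first. A control with the same swaps and timing, all at 7.5, will show ordinary film loss. The return is especially useful because reduced plastocyanin can protonate reversibly in acid, and that effect should disappear at 7.5.

If a wave collapses and stays lost, I will discard the film and assign no midpoint. Repeating under a dialysis membrane, and with added salt, will help exclude escape and reversible electrostatic effects. I will report the usable range for this coating only.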